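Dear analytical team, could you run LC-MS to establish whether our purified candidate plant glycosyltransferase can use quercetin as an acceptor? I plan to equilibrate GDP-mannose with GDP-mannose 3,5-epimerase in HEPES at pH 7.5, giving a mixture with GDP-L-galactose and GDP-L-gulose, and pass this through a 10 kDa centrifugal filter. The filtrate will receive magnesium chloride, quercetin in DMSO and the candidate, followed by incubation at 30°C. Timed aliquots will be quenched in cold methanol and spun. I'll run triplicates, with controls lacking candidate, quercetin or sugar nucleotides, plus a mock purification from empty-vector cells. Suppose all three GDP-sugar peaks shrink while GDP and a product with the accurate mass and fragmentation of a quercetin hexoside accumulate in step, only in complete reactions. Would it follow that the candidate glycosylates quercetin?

I start with the hexose, which enters as GDP-mannose and is partly converted into two isomers. All three nucleotides should pass through a 10 kDa filter, while the much larger epimerase should stay behind. Some nucleotide may remain in the retentate, but that only lowers the starting concentration.

Why, then, would all three peaks shrink? The candidate might accept several donors, or a trace of epimerase might pass through and replenish one preferred donor from the others. The resulting hexosides would share the same mass and fragment similarly, so I could not identify the transferred sugar. However, your question concerns the acceptor, and either explanation still requires transfer to quercetin. The epimerase has no plausible way to make that bond itself.

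The donors could also be hydrolysed, releasing GDP without useful transfer, and magnesium can promote their breakdown. Quercetin, meanwhile, can oxidise at pH 7.5, precipitate or leave with the protein pellet. Substrate loss alone would therefore be weak evidence. None of these routes produces a quercetin hexoside, though, and you would see that product accumulating alongside GDP only in complete reactions.

Could the signal be an adduct formed in the ion source, or a glycoside contaminating the quercetin? An adduct would have to coelute with its components and is unlikely to mimic both the glycoside's accurate mass and its fragmentation. A contaminant would be present from the start and in the control lacking candidate. A host enzyme carried through purification is a more reasonable worry, but the empty-vector preparation addresses it. Methanol quenching should leave a hexoside largely intact and soluble, and incomplete recovery would only understate its formation.

I would go ahead as planned. With those results, I would be confident that the candidate glycosylates quercetin under these conditions, with little risk of an artefact. That conclusion leaves open which sugar is transferred, which hydroxyl receives it and whether this happens in the plant, but your question requires none of those answers.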